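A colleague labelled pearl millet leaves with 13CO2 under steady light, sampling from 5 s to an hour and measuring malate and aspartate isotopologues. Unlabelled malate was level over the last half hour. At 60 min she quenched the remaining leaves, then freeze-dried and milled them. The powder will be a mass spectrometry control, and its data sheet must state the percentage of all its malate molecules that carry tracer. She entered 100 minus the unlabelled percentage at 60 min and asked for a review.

Keep her calculation and complete the data sheet in the usual way. Subtracting the unlabelled percentage (m0) from 100 gives exactly the quantity requested.

A late reading causes trouble when it is taken as the share of malate working in the C4 cycle. Over many minutes, malate with other roles can acquire label too, making the reading an upper limit on that share. Findings on the size of this effect differ among labs, so anyone asking that question should check their plateau against an early regression of malate m0 on aspartate m0.

Her sheet, however, describes all the malate in a jar of powder. A labelled molecule belongs in the count whichever pathway made it and however long that took. Extrapolating from the first 20 s would leave out labelled molecules that users will detect. Only the routine steps are needed.

1. Extract several portions of the finished powder, taken from different parts of the batch, so that the value describes the material people will receive.
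2. Inspect the malate peaks for interference and detector saturation, since either can distort isotopologue ratios.
3. Correct for natural isotope abundance. Run unlabelled millet alongside and confirm that its corrected m0 is close to 100%.
4. Express m0 as a percentage of the sum of m0 through m4, and subtract it from 100 for each portion.
5. Report the mean, its confidence interval and the number of portions. If portions differ by more than extraction and measurement error can explain, mix the powder again and repeat the measurement.
6. Record the labelling time, extraction procedure and storage conditions, so that users can reproduce the measurement.

The entry should read "percentage of total malate containing at least one tracer carbon, corrected for natural abundance". It needs no adjustment from the aspartate data.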